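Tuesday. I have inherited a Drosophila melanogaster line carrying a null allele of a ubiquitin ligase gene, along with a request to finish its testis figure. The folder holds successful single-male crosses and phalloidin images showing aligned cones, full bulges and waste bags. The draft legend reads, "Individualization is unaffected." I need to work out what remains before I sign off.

My instinct was to approve it because the observations agree, but they share a blind spot. Offspring require only some good cysts, and cones can advance and raise a bulge while leaving spermatids unenclosed. Half the cysts could have failed outright. How often mutants hide this way is unknown, so I have to look.

I will book transmission electron microscopy and proceed as follows.

1. I will fix an acceptable difference from controls, then section three-day-old mutant and matched control testes.
2. I will choose central cysts with differentiated mitochondria and a dark major derivative. Controls will show how often this admits unfinished cysts.
3. I will check that all 64 spermatids have individual membranes. Several axonemes in common cytoplasm mean failure.
4. I will record retained cytoplasm separately, since enclosure does not guarantee clearance.

I need several males, with each cyst counted once and fractions reported per male. Even zero failures in 30 independent cysts would leave a 95% upper bound near 3/30, or 10%. The legend stays only if both scores fall within my margin.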